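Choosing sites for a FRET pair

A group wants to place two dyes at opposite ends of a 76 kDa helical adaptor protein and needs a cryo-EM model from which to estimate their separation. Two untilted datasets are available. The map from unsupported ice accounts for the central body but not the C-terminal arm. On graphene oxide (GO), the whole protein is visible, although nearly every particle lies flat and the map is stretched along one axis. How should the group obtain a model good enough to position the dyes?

The usual response is to abandon the unsupported data and tilt the GO grids. This sacrifices signal, and the required views may already be recorded. A map reflects the majority of its particles, so an armless map can conceal intact molecules in other orientations.

Learn the arm's appearance from the GO classes. Then restore the entire unsupported stack, including rejects, and **remove the large armless classes before repeating 2D classification with more classes**. Vary the class number until no further complete views appear. Retain even small classes showing both the arm and secondary structure. Select in 2D, since 3D classification may separate the populations less accurately.

If these views complement those on GO, merge the intact particles, remove duplicates and refine. If they are scarce, collect more untilted images in thin unsupported ice. Verify directional resolution, helix count and arm density before measuring distances between dye sites.

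Evidence for this approach is limited, so measure the intact fraction yourself. Should it supply no new views, test a 30–35° tilt.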